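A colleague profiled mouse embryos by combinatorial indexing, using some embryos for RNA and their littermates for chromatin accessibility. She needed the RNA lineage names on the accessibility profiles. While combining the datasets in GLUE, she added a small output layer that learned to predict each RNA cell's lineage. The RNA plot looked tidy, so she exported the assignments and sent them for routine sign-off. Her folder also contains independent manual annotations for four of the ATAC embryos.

I would hold these assignments until the unmodified model has been run. The extra layer rewards separation of RNA lineages, so a tidy RNA plot cannot tell us whether ATAC cells landed correctly. This kind of supervision seldom improves transfer. With GLUE, the expected effect is lower accuracy, including for lineages found in both datasets. Combinatorial indexing offers no exemption, because the labels still have to cross between modalities.

Please retrain with the label-loss weight at zero, then assign lineages using a 30-nearest-neighbor classifier fitted to the RNA coordinates. Treat that as the default result.

If you want to keep the layer, compare both versions with identical seeds and that same neighbor classifier. Pick the weight on two annotated ATAC embryos, and calculate average recall across shared lineages on the remaining two. The layer stays only if it wins by more than reruns differ. Inspect any ATAC-only populations too, since supervision can make wrong calls look confident. An average tendency does not settle the outcome for these embryos, which is why the comparison is useful.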